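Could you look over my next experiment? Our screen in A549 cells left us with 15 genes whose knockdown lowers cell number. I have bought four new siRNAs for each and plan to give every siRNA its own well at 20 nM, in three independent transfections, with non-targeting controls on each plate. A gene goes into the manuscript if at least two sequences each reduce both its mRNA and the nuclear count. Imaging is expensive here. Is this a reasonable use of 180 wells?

A hasty redesign that mixed the siRNAs to save imaging would give you 15 gene scores and no way to tell whether one sequence or several produced each effect. Separate wells can be wasteful when their results will only be averaged into a ranking. There, duplicate pools may do as well, although reports conflict and you would want to compare formats in your own cells. Your criterion requires two sequences to work individually, so go ahead as planned.

1. Transfect each siRNA separately at 20 nM on three occasions, spreading non-targeting controls across every plate.
2. Calculate log2(count + 1) and subtract the median of that plate's non-targeting wells. Do not center on the candidates, because they were chosen for having an effect.
3. Measure target mRNA for each sequence by RT-qPCR in parallel wells.
4. Report each siRNA's mean effect and spread alongside its knockdown, and apply your two-sequence rule.

If only one sequence lowers the count while others silence the transcript equally well, suspect an off-target effect.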